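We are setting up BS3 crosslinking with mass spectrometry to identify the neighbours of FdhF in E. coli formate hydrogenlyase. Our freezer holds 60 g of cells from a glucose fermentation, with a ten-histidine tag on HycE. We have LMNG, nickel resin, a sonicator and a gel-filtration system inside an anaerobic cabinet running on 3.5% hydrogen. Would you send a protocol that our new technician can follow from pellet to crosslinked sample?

Move this preparation out of the cabinet. Purification under hydrogen gives active, monodisperse enzyme with only traces of FdhF, leaving you almost nothing to crosslink. Purification in air retains FdhF on a fraction of the complexes. Reduction by hydrogen may weaken the contact, but this is unproven.

1. Work in air from lysis until crosslinking is finished. Your fermentatively grown cells are the right starting material.
2. Sonicate 10–20 g in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. HEPES replaces the usual Tris, which would react with BS3. This much DTT is compatible with retention.
3. Clear the lysate at 4,000g for 15 minutes, then pellet the membranes at 100,000g for one hour.
4. Extract with 0.5% LMNG for one hour and remove insoluble material. Include 0.005% LMNG in all later buffers.
5. Load and wash the nickel resin with 50 mM imidazole. Expect elution at about 70–300 mM.
6. Gel-filter without imidazole. Collect the earlier of the two main species, because the later has lost HycC and HycD.
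7. Run the fractions on a gel and pool those in which the 80 kDa band co-elutes with the Hyc subunits. Verify FdhF by mass spectrometry. Neither peak symmetry nor hydrogenase activity can replace this check, especially as the method rests on one laboratory's experience and you have changed the buffer.
8. Measure the yield, allowing for substoichiometric FdhF, before thawing more cells.
9. Titrate BS3 on small aliquots, crosslink the pool, quench with Tris and submit it for analysis. Look for links from FdhF to HycB and HycF.

Present the links as contacts in the air-exposed complex. Air lowers hydrogen uptake about 20-fold, appears to damage the [NiFe] site and proximal cluster, and costs some complexes their membrane arm. Be cautious about links in those regions, and make a separate anaerobic preparation for any activity measurements.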